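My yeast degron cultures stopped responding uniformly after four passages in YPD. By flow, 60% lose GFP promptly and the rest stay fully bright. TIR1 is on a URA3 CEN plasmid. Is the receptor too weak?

Probably not. Your bright cells have most likely lost the TIR1 plasmid. A weak receptor would give slow or partial depletion across the population, whereas your responders show that it works well when present. CEN plasmids are typically lost at around one to a few percent per generation, and YPD doesn't select for URA3, so 40% after four passages is quite plausible.

To check, plate about 200 cells on YPD, let colonies form and replica plate onto SC without uracil. If roughly 40% fail to grow, you have your answer. For an overnight check, dilute the mixed culture heavily into SC without uracil and repeat the auxin treatment and flow. The bright fraction should shrink sharply.

For your next experiment, streak from the freezer stock onto selective plates, start from a fresh colony and keep selection on throughout. If you need YPD, switch to it only for the last two or three doublings. Expect a few percent of nonresponders even under selection, because cells keep losing the plasmid and can divide briefly afterwards. If you use auxin in SC after optimising in YPD, recheck the dose, since uptake is higher at lower pH.

The lasting fix is to integrate a single copy of TIR1 at a locus such as HIS3 or LEU2. Choose a vector that integrates by double crossover, since those that leave flanking repeats can loop out. Test three or four transformants by flow and freeze a uniform one straight away.

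If nearly all the colonies still grow without uracil, the next suspect is a mutation in TIR1 or the degron, which can spread if basal degradation slows growth. Pick a few nonresponding clones and give them fresh TIR1 on a different marker. Restored depletion points to the receptor, while continued resistance means you should sequence the tag. Either way, restart from the frozen stock, and treat bulk measurements from the late passages as underestimates of depletion.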